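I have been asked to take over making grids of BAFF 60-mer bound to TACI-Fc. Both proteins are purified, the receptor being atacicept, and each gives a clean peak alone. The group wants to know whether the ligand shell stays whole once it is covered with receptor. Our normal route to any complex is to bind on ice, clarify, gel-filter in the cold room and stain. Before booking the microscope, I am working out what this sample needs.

Temperature will decide where my complex ends up. On ice nearly all of it can precipitate, so our normal clarification would send it to the waste and leave me purifying free receptor. With a bivalent receptor and so many ligand sites, I would be tempted to blame permanent crosslinking. Yet this precipitate dissolves at room temperature, so I need to save it and warm it.

I will start by cooling a little of the mixture and letting it warm on the bench. Only if it stays cloudy will I try dilution, more receptor or a monovalent binder.

If it clears, I will combine the proteins in 20 mM HEPES pH 8.2, 130 mM NaCl, at 2.5 receptor dimers per BAFF subunit. The receptor mass is the ligand mass × 2.5 × (receptor dimer molecular weight / ligand subunit molecular weight), or 10–11 mg per mg of BAFF. I will aim for about 3 mg/ml BAFF and 30 mg/ml atacicept.

After an hour on ice and a brief spin at 4°C, the pellet is my product. I will check the supernatant for ligand before discarding it, since dilute mixtures may precipitate less fully.

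Everything after that happens at room temperature. I will redissolve the pellet in the same buffer, clarify if necessary, and run a 24 ml Superdex 200 Increase at 0.6 ml/min. That means moving the column, buffer and collector out of the cold room beforehand. I will take the peak ahead of free receptor, keep it off ice, dilute to about 20 µg/ml and stain with 2% uranyl formate.

SDS-PAGE should show both proteins. Aggregates also elute near the void, so I need a BAFF-only grid, expecting diameters of about 220 Å bare and 340 Å coated. The procedure has had little replication and its yield is unknown, so I will hold some protein back.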